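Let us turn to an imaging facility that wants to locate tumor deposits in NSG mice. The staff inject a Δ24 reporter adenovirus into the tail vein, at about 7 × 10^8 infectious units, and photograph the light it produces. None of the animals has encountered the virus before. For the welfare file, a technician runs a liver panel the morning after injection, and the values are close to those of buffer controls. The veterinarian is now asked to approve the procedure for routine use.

She should ask for more, because the liver can be hurt at two different times, whatever the purpose of the injection.

First come the capsids. They can kill Kupffer cells within an hour, and the associated enzyme rise can be seen at about 12 hours. Then comes viral gene expression in the liver, which is linked to injury at 48–72 hours. In NSG mice, some Δ24 vectors make that second phase severe enough to require euthanasia. A next-morning sample comes too soon to reveal it, while a day-three sample alone could miss the first phase entirely.

So the facility should measure ALT, AST and LDH in both windows, compare each with buffer controls bled at the same hour, and follow weight and clinical signs for three days under preset humane endpoints. Liver brightness cannot replace those measurements.

You may hear that certain Δ24 vectors cause only the early rise in BALB/c mice. Findings are mixed across laboratories, so test your own vector, dose and strain at 6, 12, 24, 48 and 72 hours.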